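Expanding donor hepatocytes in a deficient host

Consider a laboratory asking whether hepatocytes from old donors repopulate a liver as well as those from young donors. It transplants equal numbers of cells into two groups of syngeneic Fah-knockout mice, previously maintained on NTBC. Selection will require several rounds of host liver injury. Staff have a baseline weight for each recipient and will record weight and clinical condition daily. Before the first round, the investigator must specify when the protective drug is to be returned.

A rescue signal is useful only if it appears while the animal can still recover. Body weight often fails that test in Fah-deficient rats. They survive roughly ten days without NTBC, and weight loss does not dependably follow their liver enzymes. Rats are therefore put on a schedule calibrated beforehand, for example seven days at 0.2 mg/L and four at 5 mg/L, beginning a week before transplantation.

The recipients here are mice. Their decline after withdrawal takes some four to eight weeks, and weight-guided rescue is a workable routine. The investigator should use it.

Withdraw NTBC according to the colony's approved protocol. At each weighing, calculate percentage loss as 100 × (reference weight − current weight) / reference weight. Restore the drug when the approved threshold is reached, or earlier if clinical signs require it, and allow recovery before the next withdrawal. Apply identical rules and humane endpoints to both donor groups. At a common time after transplantation, compare the FAH-positive fraction of sections from several lobes.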